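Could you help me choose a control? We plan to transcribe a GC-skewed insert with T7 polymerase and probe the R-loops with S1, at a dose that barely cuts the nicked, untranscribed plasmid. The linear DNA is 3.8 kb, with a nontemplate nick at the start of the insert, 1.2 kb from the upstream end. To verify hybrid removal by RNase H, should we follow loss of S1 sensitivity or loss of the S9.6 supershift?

Most people would worry about S1 cutting opposite the nick itself, but your dose takes care of that. I am more interested in the fact that your displaced strand is tethered on only one side. Such a strand can peel off and fold, and may stay folded after its competitor has gone. A test for unpaired DNA then stops being a test for the competitor.

Your competitor is the RNA, which also shields the template from S1. Successful digestion could therefore produce more breakage, and you would conclude that a perfectly good RNase H had failed.

Follow the supershift. In R-loops that begin at a nontemplate nick, the flap often pairs with itself, apparently as ordinary hairpins, so RNase H exposes roughly 100–200 nucleotides of template. Split the transcribed DNA, treat half with RNase H, and run both halves with and without S9.6. Loss of the supershift means that the hybrid has gone. In separate tubes, compare S1 alone with both enzymes added together, including unnicked and untranscribed controls. Expect the double digest of nicked, transcribed DNA to cut most, leaving much at full length but giving a sharp 1.2 kb band and a downstream smear around 2.4–2.5 kb.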